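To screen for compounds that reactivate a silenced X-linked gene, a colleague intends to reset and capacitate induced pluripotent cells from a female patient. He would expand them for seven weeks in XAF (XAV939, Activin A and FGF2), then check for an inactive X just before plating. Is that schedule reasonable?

He risks losing the inactive X marks before screening begins. In chemically reset H9-EOS cells, they fade faster in XAF than in E8, with bulk XIST gone by about seven weeks. His line may differ, so he should keep a small XAF culture beside an E8 one, matching batch and passaging reagent, and compare both with baseline at three and seven weeks. Erosion means losing both XIST clouds and H3K27me3 domains, whatever XACT shows, since XACT can coexist with them. He should grow the main stock in E8 and plate early.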